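## Endogenous puncta can be artificial

In HEK293 cells, the resident adenoviral protein E1B-55k drives endogenous AXIN1, APC, DVL2 and tankyrase into large perinuclear bodies, typically one per cell. Reading this colocalization as native WNT destruction complexes is unsafe, even with nothing overexpressed. Results differ between labs, with some seeing mostly diffuse staining, so check your own cells.

## What to do

Co-stain E1B-55k, which marks the tankyrase bodies. Fix in 4% paraformaldehyde and permeabilize in 0.1% Triton X-100, for 15 minutes each. Apply antibodies against E1B-55k (2A6, 1:50) and tankyrase (H-350, 1:50), then secondaries (1:500), in PBS with 4% BSA for one hour each at room temperature. Wide-field Z-stacks at 63x suffice.

Overlap alone does not show dependence, so repeat your measurements after knockdown. Transfect 40 nM E1B-55k or control siRNA, change the medium at 24 hours, and fix or lyse at 72 hours. Confirm depletion by immunoblot. Expect about three quarters of the spherical bodies to disappear, though rods containing some tankyrase can remain.

## What knockdown tells you

The bodies depend on E1B-55k, and depleting it disperses their WNT proteins without substantially lowering AXIN1, DVL2 or tankyrase levels. Knockdown also roughly halves Wnt3A-driven reporter induction. Do not read that as restored normal signaling or as the effect of dispersal, because E1B-55k may affect signaling separately, possibly through its binding partner p53.

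Perinuclear position alone does not establish an artifact: similar bodies can overlap centrosomes, and weakly induced AXIN1 localizes similarly in induced pluripotent stem cells. E1B-55k may enlarge a native centrosomal assembly, so discarding these bodies could discard real complexes. Co-staining and comparison with an unrelated line help either way.

## Check your cells

Score tankyrase bodies and their overlap with E1B-55k in about 100 cells. If bodies lack E1B-55k or do not decline after confirmed knockdown, compare an unrelated line before calling them native.

## Where this applies

The bodies occur in fixed HEK293 and HEK293T cells. In HEK293, where their dependence on E1B-55k is established, they persist with Wnt3A or the tankyrase inhibitor G007-LK. β-catenin sits mainly at membranes in unstimulated cells and still rises in the cytoplasm and nucleus with Wnt3A. Whether the bodies degrade β-catenin is unknown. Treat other 293 derivatives, live cells and tagged proteins as possibly affected.

By default, co-stain E1B-55k before interpreting WNT protein bodies in 293 cells, and confirm conclusions by knockdown and in a line lacking E1B-55k.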